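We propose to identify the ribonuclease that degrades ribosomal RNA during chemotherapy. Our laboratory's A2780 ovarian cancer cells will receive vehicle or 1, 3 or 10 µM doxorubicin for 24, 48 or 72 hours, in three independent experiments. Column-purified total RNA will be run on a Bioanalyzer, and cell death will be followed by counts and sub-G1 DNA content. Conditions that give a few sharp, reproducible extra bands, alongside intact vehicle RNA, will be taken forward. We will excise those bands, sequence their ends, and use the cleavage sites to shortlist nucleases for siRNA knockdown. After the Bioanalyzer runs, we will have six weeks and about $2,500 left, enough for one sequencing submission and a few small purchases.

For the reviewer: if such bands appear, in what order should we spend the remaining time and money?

Sharp, reproducible bands beside intact vehicle RNA argue against careless extraction, which tends to give variable smears regardless of treatment. They could well reflect apoptosis, but the counts and sub-G1 data will put that in context, and an apoptotic nuclease would still be a legitimate answer.

The bands do not, however, establish whose RNA was cut or whose enzyme cut it. The column recovers RNA from everything in the flask, and the proposal mentions no mycoplasma testing of this laboratory stock. Bacterial 16S and 23S rRNAs run below human 18S and 28S, where cleavage products are expected, and could become more prominent as doxorubicin depletes the host cells. Mycoplasmas also produce nucleases that could reach human ribosomes once dying cells become permeable. In that case, vehicle RNA could remain intact and the fragments would map convincingly to human rRNA, yet every siRNA would target the wrong organism. I would not assume contamination, but it is common enough to exclude before a single, unrepeatable submission.

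Genuine fragments could also be lost during library preparation. Standard adapter ligation requires a 5′ phosphate and a 3′ hydroxyl, whereas RNase L and the RNase A and T2 families leave a 5′ hydroxyl and a cyclic or 3′ phosphate. Products of several leading candidates would therefore be largely invisible, leaving background ends to dominate. I am confident of this chemical bias. Even recovered ends may have been trimmed after the initial cut, so they can suggest a nuclease family more reliably than a particular enzyme.

I recommend spending the first few days and a small sum on mycoplasma PCR of the cultures that supplied the RNA. If it is positive, hold the sequencing money and repeat the best condition in clean cells, proceeding only if the bands return. If it is negative, recover the bands from a preparative denaturing gel and repair their ends with T4 polynucleotide kinase before ligation, aiming to submit by the end of week two. Use the remainder on siRNAs against the best two or three candidates once the sites are mapped. A defensible shortlist is realistic within six weeks, while a validated nuclease is much less likely.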